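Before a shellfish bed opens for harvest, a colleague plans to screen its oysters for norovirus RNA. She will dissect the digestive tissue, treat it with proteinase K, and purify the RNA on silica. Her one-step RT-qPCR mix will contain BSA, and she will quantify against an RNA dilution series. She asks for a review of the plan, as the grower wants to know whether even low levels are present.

The plan should test T4 gene 32 protein before settling on BSA. In at least one column-purified water concentrate, this protein lowers norovirus Ct by several cycles, while BSA alone manages about one or less. A similar gain would matter for lightly contaminated oysters. Oyster tissue is a different material, however, and laboratories disagree even about water, so she needs her own comparison.

She should spike a difficult oyster extract and clean water with equal amounts of norovirus RNA. Each goes on the same plate in triplicate, in her BSA mix with and without 25 ng/µL gene 32 protein. Unspiked extract and no-template controls complete the plate.

The plan also needs an RNA spike for each extract. If one runs more than about 2 cycles behind water, she should try diluting or repurifying it and retest before reporting a negative.

I would approve screening with the protein in both samples and standards if it recovers detection in the spiked extract or improves its Ct beyond replicate variation. Failing that, she should screen with her original mix.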